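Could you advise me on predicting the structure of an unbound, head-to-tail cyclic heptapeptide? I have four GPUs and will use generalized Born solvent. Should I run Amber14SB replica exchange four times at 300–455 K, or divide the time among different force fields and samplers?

Identical repeats count any shared, persistent state as signal. In perception tests, scores for attending to shapes or details can agree within a session yet retest poorly, probably because a temporary state colours the whole sitting.

Your persistent state would be a basin whose exit requires coupled ψ flips. Amber14SB repeats can all stay there even at 455 K, giving a convincing wrong structure that invites you to blame the solvent.

Divide the time. Run Amber96 and Amber14SB, each with replica exchange (eight replicas, 1 μs each) and simulated tempering (10 μs, 300–500 K). Drop the first 10%, pool equal numbers of 300 K frames, and take the largest cluster's centroid. False basins usually differ, whereas the native one returns. Test any suspect cluster with a hotter ladder.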